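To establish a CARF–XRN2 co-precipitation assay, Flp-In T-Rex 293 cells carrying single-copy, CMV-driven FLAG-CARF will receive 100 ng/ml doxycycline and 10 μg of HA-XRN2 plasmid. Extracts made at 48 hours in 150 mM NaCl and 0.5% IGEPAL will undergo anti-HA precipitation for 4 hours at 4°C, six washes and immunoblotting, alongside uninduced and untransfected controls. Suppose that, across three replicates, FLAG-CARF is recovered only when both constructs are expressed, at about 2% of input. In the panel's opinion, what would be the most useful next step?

Consider what a FLAG-CARF molecule experiences. It accumulates over two days and enters the nucleus, where, in transfected cells, it meets abundant HA-XRN2. Lysis then dilutes it and mixes it with material from other compartments. It spends four cold hours with the beads, followed by six washes in which any dissociation is essentially irreversible. Recovery of 2% is reasonable after that journey, especially since CARF from cells that took up no plasmid counts towards the input. Sticking to the beads or antibody is a poor explanation, because induced, untransfected extract yields none.

The first real question is whether CARF met XRN2 because both were overproduced, either in the nucleus or during the incubation. A single integrated copy limits variation, but a CMV promoter can still exceed native expression, and 10 μg of plasmid can supply a large excess of XRN2. For this to mislead, binding would have to be negligible at normal concentrations. Both proteins are nuclear, and CARF carries a recognised XRN2-binding domain, so a wholly artificial association is unlikely. Nevertheless, the present controls cannot measure how much the excess contributes.

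The second question is whether CARF is held through RNA, since both proteins can engage it and the mild buffer preserves ribonucleoprotein complexes. RNA would have to carry most of the signal to alter the interpretation. The binding domain again favours protein contact, and the point can be checked with one extra tube.

The assay is therefore working as intended, and the most useful next step is to confirm the association between the endogenous proteins. Precipitate XRN2 from parental 293 cells in the same buffer, alongside matched IgG, and blot for CARF, adding the reciprocal precipitation if the antibodies allow. Split the extract with and without Benzonase plus magnesium, verifying digestion. The likeliest result is modest, specific recovery that survives nuclease treatment.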